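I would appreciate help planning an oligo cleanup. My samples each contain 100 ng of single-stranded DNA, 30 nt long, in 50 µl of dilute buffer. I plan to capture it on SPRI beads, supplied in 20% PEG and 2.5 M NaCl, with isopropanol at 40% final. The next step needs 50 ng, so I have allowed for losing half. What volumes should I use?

Bead recovery reflects how much DNA leaves solution, and shorter strands need considerably more alcohol. At 40% isopropanol and 7.5% PEG, you would lose over nine tenths of your 30-mer. Use 54.5% instead.

For sample volume X and isopropanol percentage Q, total volume is V = X/(0.625 − Q/100), with beads contributing 0.375V. That means accurately adding 234 µl of beads and 341 µl of pure isopropanol.

Expect roughly 60 ng back. Bead formulations may differ, so compare input and eluate by fluorometry on one sample first.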